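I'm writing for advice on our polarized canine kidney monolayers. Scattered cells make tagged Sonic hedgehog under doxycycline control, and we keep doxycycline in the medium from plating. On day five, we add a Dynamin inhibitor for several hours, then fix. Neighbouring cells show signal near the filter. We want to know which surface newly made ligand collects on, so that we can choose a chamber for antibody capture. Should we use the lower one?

Hold off, because five days of expression leaves older ligand in your images. In fly wing discs, blocking endocytosis gives basal buildup of constitutive Hedgehog, but apically biased puncta without that buildup when expression starts with the block.

Grow monolayers without doxycycline, then add it together with the inhibitor. Confirm that secretion continues and that transferrin uptake stops. Include uninduced, unblocked and continuously induced wells. Image from the filter to above the apical surface in 0.5 µm steps, and choose your chamber from the freshly induced pattern. Your cells may differ from flies, so let that comparison decide.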